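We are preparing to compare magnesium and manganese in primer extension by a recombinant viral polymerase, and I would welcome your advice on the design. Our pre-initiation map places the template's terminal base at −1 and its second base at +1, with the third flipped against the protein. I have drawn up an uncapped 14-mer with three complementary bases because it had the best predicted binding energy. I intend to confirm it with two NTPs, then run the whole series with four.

Redesign the primer to end opposite base 2. Binding-energy predictions assume base 3 is free, and your map suggests otherwise. The current design could pass your pilot weakly, then fail when the NTP matching +1 arrives and presumably takes its place. There may be no unprimed product to warn you.

This is not established across polymerases, so keep the original for comparison. Run both in an extension-permitting mix without that NTP, add it, and finish with all four. Begin the metal series only with a primer whose band moves upward instead of disappearing.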